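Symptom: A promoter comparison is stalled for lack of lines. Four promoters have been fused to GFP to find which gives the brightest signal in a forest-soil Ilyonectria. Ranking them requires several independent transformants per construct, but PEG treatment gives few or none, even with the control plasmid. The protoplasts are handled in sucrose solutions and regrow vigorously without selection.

Remake both the transformation buffer and the 40% PEG4000 with 200 g/L mannitol in place of sucrose. Warm this nearly saturated mixture and check for crystals. Sucrose can give excellent regrowth yet almost no Ilyonectria transformants, whereas mannitol may give dozens of times more. Few isolates have been tested, so verify with the control plasmid: cross mannitol, sorbitol and sucrose with 20%, 40% and 60% PEG in triplicate, leaving cells, DNA and plates unchanged. Build the promoter lines using whichever combination produces the most transformants.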